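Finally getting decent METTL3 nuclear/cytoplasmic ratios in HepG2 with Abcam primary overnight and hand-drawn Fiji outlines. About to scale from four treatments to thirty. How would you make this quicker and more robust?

I'd move to 96-well imaging plates and automated segmentation, but first check your catalog number. Abcam ab195352 stains nuclei well and passes knockdown validation, yet largely misses cytoplasmic METTL3 in immunofluorescence. That inflates ratios and could hide shifts across all thirty treatments. If that's yours, switch to Proteintech 15073-1-AP, which stains both pools, and repeat your four treatments. Either way, express a tagged NLS mutant in your HepG2 and confirm that the antibody follows the tag into the cytoplasm. Titrate against a knockdown, since diffuse background can mimic cytoplasmic signal.

Seed about 10,000 well-dispersed cells per collagen-coated well, aiming for 50 to 70% confluence at fixation, since HepG2 clumps segment badly. Thirty treatments in triplicate fit across the inner wells of two plates, with room for vehicle, positive and secondary-only controls on each. Randomize positions, keep your current fixation and overnight incubation, and use one antibody lot at about 50 µL per well. Add DAPI and a whole-cell stain such as HCS CellMask.

Acquire six to nine preset fields per well at 20x, focusing on DAPI and keeping exposures fixed and unsaturated. In CellProfiler, correct the illumination, segment nuclei and shrink them by two pixels. Measure cytoplasm in a ring about 2 µm wide, starting 1 µm outside the original nucleus and clipped to the cell mask. If you'd rather stay in Fiji, StarDist with a batch macro works well, while Cellpose is better for crowded cell boundaries. Never segment on METTL3, because the masks would shift with your result.

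Run the pipeline on your four existing treatments and compare it with your hand outlines before locking the settings. Subtract background before taking ratios, and export both compartment intensities, nuclear area and cell count, so that toxicity or nuclear dimming doesn't pass for export.

Aim for at least 200 cells per well, take well medians, and compare them with vehicle on the same plate. Use three independent experiments as your replicates, then confirm hits with another antibody that stains both pools or by fractionation and blotting, where ab195352 works fine.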